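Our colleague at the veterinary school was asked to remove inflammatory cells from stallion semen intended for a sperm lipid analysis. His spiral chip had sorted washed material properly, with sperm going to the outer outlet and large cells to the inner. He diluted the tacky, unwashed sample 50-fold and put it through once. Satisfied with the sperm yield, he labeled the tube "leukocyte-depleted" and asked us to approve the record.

That label could certify a tube that still holds most of its leukocytes. Viscous semen can redirect large particles outward despite heavy dilution, while leaving sperm yield intact. Gel remnants at the inner wall are the suspected cause. His only pass may have done little beyond starting to condition the fluid, which takes one or two passes before real removal begins.

He should measure the original sample's dripping thread and expect interference above 2 cm. He should then add fluorescent 10-µm and 6-µm beads to a 50-fold test dilution to follow leukocytes and sperm, respectively. At the washed-cell flow rate, he should try four passes, keeping and rerunning only the outer fraction. The final volume, about one-sixteenth of the start, must exceed the dead volume.

We would want sperm and bead counts for each pass, images of the large beads returning inward, and total carryover calculated by multiplying the separate retained fractions. If focusing stays poor, he should prewash or dilute further. This behavior is not established for stallions, so approval also requires a direct leukocyte count.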